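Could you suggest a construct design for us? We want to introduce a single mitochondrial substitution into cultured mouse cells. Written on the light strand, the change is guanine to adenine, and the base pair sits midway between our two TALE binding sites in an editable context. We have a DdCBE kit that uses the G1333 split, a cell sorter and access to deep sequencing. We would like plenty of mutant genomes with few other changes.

Your editable cytosine faces that guanine, on the heavy strand. The C-terminal deaminase half belongs on the TALE recognizing the other strand, here the light one. Give the heavy-strand TALE the N-terminal half. These halves are not interchangeable, since reversing them can leave your target poorly edited. The rule comes from one mouse line, so build the reverse as a check.

Then sequence the entire mtDNA. Should off-target changes clearly exceed untreated levels, a 3′ ribozyme, T2A-joined monomers or both can reduce them to roughly background by lowering expression. Measure on-target editing again afterwards.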